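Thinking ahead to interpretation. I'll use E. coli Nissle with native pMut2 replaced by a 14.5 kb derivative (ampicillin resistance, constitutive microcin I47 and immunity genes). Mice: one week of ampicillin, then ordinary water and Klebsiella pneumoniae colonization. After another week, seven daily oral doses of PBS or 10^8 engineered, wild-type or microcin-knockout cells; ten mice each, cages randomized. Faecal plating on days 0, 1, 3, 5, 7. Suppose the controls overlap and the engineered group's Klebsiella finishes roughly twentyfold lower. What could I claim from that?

A 14.5 kb plasmid with constitutive expression could be lost once there is no ampicillin selection. However, it uses a stable native Nissle replicon, the competing pMut2 has been removed, and you supply fresh cells daily. Loss would have to be extensive within each day to matter, and it would shrink the effect, so it cannot explain a twentyfold reduction.

Ampicillin resistance could also favour the engineered strain over wild type, but dosing begins at least a week after withdrawal, when residual drug should be negligible. Assuming your knockout carries the same plasmid with only microcin production disabled, it also controls for the marker and backbone. Its overlap with wild type and PBS argues against ordinary competition by Nissle as the cause.

You could claim that seven daily doses of the engineered strain lowered faecal Klebsiella roughly twentyfold, about 1.3 logs or 95%, relative to controls in already colonized, ampicillin-pretreated mice, and that the effect depended on microcin I47. Nissle alone had no detectable effect under these conditions. Describe this as reduced carriage of the tested strain during treatment, since the experiment does not establish eradication, suppression after dosing stops or protection from infection.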